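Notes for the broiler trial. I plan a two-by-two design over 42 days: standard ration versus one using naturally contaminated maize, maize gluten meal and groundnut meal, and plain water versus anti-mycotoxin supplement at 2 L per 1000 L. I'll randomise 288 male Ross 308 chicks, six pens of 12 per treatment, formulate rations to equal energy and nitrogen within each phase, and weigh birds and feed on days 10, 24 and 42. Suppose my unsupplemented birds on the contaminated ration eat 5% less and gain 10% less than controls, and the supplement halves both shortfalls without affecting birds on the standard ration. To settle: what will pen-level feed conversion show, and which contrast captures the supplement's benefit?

Feed conversion is pen feed intake divided by weight gain, so it worsens when gain falls further than intake. Deaths could inflate it, but including dead birds' gain handles that. Relative to controls, the contaminated ration gives 0.95/0.90, or about 5.6% more feed per unit gain. With supplement it gives 0.975/0.95, or about 2.6% more. If both standard-ration groups convert at an illustrative 1.60, I expect roughly 1.69 without supplement and 1.64 with it.

The benefit is captured by the ration-by-supplement interaction, which is the supplement's effect on the contaminated ration minus its effect on the standard ration. I'll estimate that contrast, roughly −0.05 here, using six pens per treatment as replicates.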